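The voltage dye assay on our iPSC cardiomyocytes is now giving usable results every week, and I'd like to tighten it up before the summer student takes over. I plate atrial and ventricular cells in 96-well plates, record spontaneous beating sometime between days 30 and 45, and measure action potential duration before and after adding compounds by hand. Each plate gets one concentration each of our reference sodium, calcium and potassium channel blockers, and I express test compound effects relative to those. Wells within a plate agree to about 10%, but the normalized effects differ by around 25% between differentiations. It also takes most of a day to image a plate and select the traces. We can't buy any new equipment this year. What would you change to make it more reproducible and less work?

I'd change the normalization first. Dividing by the response to a single blocker concentration adds that response's error to every result, and channel expression varies between differentiations. Reanalyze existing plates as percentage change from each well's own baseline, subtracting the vehicle change where available. If batches agree better, keep the blockers just as pass/fail controls. If their sensitivity really differs, run a four or five point reference curve per differentiation and compare potencies.

Next, narrow recording to about three days, say days 35 to 37, with fixed plating density and time since feeding. Action potential duration depends on beat rate, so pace if you already have a stimulator. Otherwise, report rate alongside duration and derive separate atrial and ventricular corrections from your baseline data. Hold plates at 37 °C, and add warm compounds by multichannel from a prepared plate, staggered to keep exposure times equal. Include vehicle wells throughout.

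To save time, record one field per well for 15 to 20 seconds, longer for slow beaters. Replace manual selection with a script that averages beats, measures APD30 and APD80, and flags noisy or irregular wells for review, since irregularity may be a drug effect. Validate it against a few hand-scored plates.

Before handing over, freeze single-use reference aliquots, write down acceptance limits, and have the student run a sister plate alongside yours.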